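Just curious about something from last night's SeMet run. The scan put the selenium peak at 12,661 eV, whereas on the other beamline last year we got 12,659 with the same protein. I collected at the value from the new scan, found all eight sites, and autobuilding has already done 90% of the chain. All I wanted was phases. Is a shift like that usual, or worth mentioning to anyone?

Yes, a 2 eV difference between beamlines is entirely usual, and collecting at the value from the new scan was the right thing to do.

The likeliest reason is monochromator calibration. At the selenium edge, 2 eV corresponds to only about 0.00015 Å, and beamlines calibrate against different references at different times. Energy bandwidth and scan step size also move the apparent maximum a little. Oxidation of SeMet can push the peak up by an electronvolt or two as well, but you couldn't distinguish that from calibration with these two scans, and it wouldn't change what you do next. The white line is only a few eV wide, which is why people scan on the day instead of reusing an old number.

There's no need to report it. Keep the scan with the dataset, use last night's wavelength in the deposition, and, if you refine against these data with Friedel pairs separate, give the program the measured f′ and f″. With all eight sites and 90% of the chain, you have your phases and can get on with finishing the model.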